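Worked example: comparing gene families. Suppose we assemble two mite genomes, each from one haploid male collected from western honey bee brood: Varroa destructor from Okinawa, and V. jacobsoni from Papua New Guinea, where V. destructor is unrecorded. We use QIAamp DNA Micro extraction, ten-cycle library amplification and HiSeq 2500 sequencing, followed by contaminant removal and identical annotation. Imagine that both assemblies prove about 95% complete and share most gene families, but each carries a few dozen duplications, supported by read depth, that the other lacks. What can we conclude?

Short-read assembly and depth-based copy counting work best on plentiful DNA from a single genotype, with every part of the genome represented about equally. A male mite meets the genotype requirement especially well. Being haploid, he has no divergent alleles that could assemble separately and masquerade as duplicates.

He supplies little DNA, however, and amplification can make coverage uneven. To mimic a duplication, that bias would have to roughly double depth over a locus in one library but not the other, while the assembly also produced an extra copy. Ten cycles is modest, and both libraries have similar base composition and the same preparation, so this is unlikely to explain dozens of loci.

The comparison also assumes that absence from an assembly means absence from the animal. At 95% completeness, some copies could be missing or collapsed. A collapsed duplicate would still show doubled read depth, so mapping each male's reads to both assemblies resolves this directly. A few calls may change, but depth-supported differences in both directions are unlikely to vanish wholesale.

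Finally, one individual is being asked to represent a species. Sibling mating and founder bottlenecks make each male a reasonable representative of his local lineage, but those same processes can fix variants locally. This limits how widely the result extends without undermining the difference between the two genomes.

The supported conclusion is that these mites have largely conserved gene repertoires, with a few dozen copy-number differences on each side that are good candidates for lineage-specific duplications. An outgroup is needed to distinguish gain in one lineage from loss in the other, and mites from other populations would show whether the differences are species-wide. The data alone do not show that the duplications are adaptive or arose with the move onto western honey bees.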